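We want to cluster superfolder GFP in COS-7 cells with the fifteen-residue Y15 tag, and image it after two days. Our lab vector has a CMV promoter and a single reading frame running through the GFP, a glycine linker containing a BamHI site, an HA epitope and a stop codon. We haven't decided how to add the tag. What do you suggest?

The convenient insertion point puts a short assembly sequence behind its cargo, and such sequences can be sensitive to placement. Y15 assembles this GFP weakly when it forms the very end of the protein, so a reporter can look negative simply because of its layout. The mechanism is unknown, but an HA epitope after the tag restores assembly.

Yours will carry on into HA. That order of parts assembles about as well as N-terminal tagging, and this GFP gives visible puncta, probably helped by its weak dimerization.

An ordinary insertion is all you need. Open the vector with BamHI and use overlap assembly to add all fifteen codons between the linker and HA, in frame and without a stop codon. Sequence across the insert, then transfect and image as planned, with the usual untagged and proline-substituted controls.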